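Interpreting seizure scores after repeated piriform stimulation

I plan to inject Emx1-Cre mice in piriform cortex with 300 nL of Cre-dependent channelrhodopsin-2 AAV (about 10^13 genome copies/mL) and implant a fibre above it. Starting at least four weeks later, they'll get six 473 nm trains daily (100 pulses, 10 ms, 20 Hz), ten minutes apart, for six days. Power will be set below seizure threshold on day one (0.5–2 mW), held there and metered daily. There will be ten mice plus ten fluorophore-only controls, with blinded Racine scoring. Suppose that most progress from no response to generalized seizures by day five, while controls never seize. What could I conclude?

Racine scores tell me how far seizure activity spreads, so rising scores could reflect either a more susceptible brain or a stronger stimulus. Metering fixes the light, but could channelrhodopsin still be accumulating? The fluorophore controls wouldn't reveal that.

Without any kindling, expression would have to rise enough in four days to take most mice from no response to generalized seizures. After at least four weeks, AAV expression is usually approaching its plateau, so I expect only a small further change. That might tip an occasional borderline animal over threshold, but it is a poor explanation for progression to generalized seizures across the group. Mice first stimulated a week later at comparable power would test this directly, and I would expect them to start with little response too.

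I also consider heating and implant injury. At a 20% duty cycle, average power during a train is only 0.1–0.4 mW, and controls receiving the same surgery and light never seize.

I would conclude that repeatedly activating piriform excitatory neurons produces optical kindling, in which an initially subthreshold stimulus comes to evoke generalized seizures. This doesn't yet establish persistence, spontaneous epilepsy or which synapses changed.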